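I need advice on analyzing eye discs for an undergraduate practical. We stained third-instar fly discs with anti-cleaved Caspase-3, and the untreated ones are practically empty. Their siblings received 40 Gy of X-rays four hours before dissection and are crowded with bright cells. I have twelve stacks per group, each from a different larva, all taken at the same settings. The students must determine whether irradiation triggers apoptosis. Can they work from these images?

Have them measure the labeled fraction of the eye field in your existing images and compare the two groups. They should make maximum projections, outline the same anatomical region in each disc and apply a common threshold. Each disc's score is the number of positive pixels divided by the number of pixels in the outline. Code the filenames to hide the treatment, then have them plot every score and report the group difference with a confidence interval.

Empty untreated discs would be a concern if the exercise asked how much death occurs during normal development. Caspase-3 can underreport that, however bright the irradiated samples are. You would then try anti-cleaved Dcp-1 on your own untreated discs, checking just ahead of the furrow, since it shows extra cells in some hands and almost none in others.

Your students, though, are asking about the response to a large radiation dose, and your antibody already displays it plainly. No restaining is required. They can conclude that irradiation strongly increased apoptotic labeling relative to untreated siblings.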